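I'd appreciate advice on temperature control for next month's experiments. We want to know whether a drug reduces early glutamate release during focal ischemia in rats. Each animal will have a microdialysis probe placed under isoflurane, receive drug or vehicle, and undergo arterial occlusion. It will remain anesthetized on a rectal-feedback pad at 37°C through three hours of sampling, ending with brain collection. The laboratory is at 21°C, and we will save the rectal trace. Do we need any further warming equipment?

Your feedback pad is enough. Extra warming matters when a rat wakes from isoflurane surgery and goes into an unheated cage, where it can lose 2–3°C within about an hour despite having been warm throughout the operation. Your rats stay anesthetized on the pad until you collect the brain, so they never pass through that unprotected period.

Run the experiment as you have described it. Position and secure the rectal probe, set the controller to 37°C, and let the temperature settle before collecting baseline dialysate. Leave the feedback running through dosing, occlusion and all three hours of sampling. Keep each trace and confirm that the animal actually held its target, since cooling protects the brain and could affect your comparison. Report the temperatures achieved in both groups with the glutamate results.

There is no reason to buy recovery mats or implant loggers for this protocol. Go ahead with the equipment you have, and compare drug with vehicle in the usual way.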